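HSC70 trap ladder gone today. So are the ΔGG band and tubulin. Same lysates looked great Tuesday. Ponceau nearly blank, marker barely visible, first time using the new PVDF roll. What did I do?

My bet is that the new PVDF wasn't wetted properly in methanol. A nearly blank Ponceau and a faint marker mean the transfer failed, so your lysates and trap are very probably fine.

Rerun the same samples. Soak the membrane in 100% methanol for 30 to 60 seconds, until it is evenly translucent, then equilibrate it in transfer buffer for five minutes. Keep it wet during assembly, and return it to methanol if white patches appear.

If you did activate it, Coomassie stain the gel if you still have it. A gel full of protein points to poor current, poor contact or wrongly made buffer, so check the settings and make fresh buffer. An empty gel with marker on the filter paper on the cathode side means the stack was reversed; the membrane belongs on the positive side. Marker on the paper behind the membrane means protein passed through without binding. In that case, test the new roll beside a piece of the old one or nitrocellulose.

Before binning today's blot, rewet it in methanol, rinse in water and repeat the Ponceau, since dried PVDF stains poorly. With the marker this faint, though, expect to rerun it. Next time, check the Ponceau before blocking, especially near the top where your HSC70 conjugates run.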